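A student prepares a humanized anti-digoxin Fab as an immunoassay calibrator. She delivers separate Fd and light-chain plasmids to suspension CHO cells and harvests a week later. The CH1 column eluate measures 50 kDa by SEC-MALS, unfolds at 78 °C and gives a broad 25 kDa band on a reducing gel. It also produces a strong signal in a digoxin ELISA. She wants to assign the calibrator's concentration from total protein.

**1. Which measurement matters most before she assigns a value, and why?**

She should obtain a non-reduced intact mass by LC-MS. She first calculates the masses of Fd–light, Fd–Fd and light–light pairs, removing 2 Da for every disulfide and accounting for modifications, and then looks for each.

Although BiP usually retains heavy chains that lack a light chain, some humanized ones are exported as disulfide-linked homodimers even in co-transfected cells. An Fd homodimer contains CH1 and has Fab-like size, subunits and thermal stability, so her physical tests cannot show that Fab predominates. The ELISA shows only that some binder is present. Until pairing is known, she should describe the eluate as consistent with Fab alone or mixed with Fd homodimer.

**2. If Fd–Fd is detected, how does she confirm the tendency and find the amount?**

She transfects Fd without light chain and purifies it exactly as before. A good yield of clean dimer confirms susceptibility and provides a standard, but says nothing about the proportion in her calibrator.

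For that, she resolves the calibrator's reduced chains and measures their molar Fd:light ratio, R, with calibrated responses. Each Fab contributes one of each chain, and each dimer contributes two Fd chains. With only those species present, the dimer fraction is (R−1)/(R+1). If R were 3, half the molecules would be dimer, and total protein would overstate Fab about twofold.

**3. How can she get a usable preparation?**

She should repeat the expression with extra light-chain plasmid. A fivefold excess is a sensible start, though evidence for that ratio is limited. Capture through the light chain should also exclude the dimer, but this remains an inference. If sequence changes are acceptable, altering interface residues in heavy-chain CDR2 or CDR3 can reduce self-pairing. Whichever route she takes, she must remeasure intact mass and digoxin binding afterward.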